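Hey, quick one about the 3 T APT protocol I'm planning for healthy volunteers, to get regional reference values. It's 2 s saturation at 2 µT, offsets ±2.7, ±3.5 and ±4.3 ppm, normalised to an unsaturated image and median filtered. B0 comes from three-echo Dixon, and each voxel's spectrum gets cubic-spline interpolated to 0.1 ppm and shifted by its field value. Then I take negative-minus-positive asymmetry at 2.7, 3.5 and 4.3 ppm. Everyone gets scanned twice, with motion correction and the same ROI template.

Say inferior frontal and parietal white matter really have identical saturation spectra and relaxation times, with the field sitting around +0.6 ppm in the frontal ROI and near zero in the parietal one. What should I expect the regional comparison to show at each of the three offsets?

I'll work out where the frontal samples actually land. With water at +0.6 ppm, they sit at +2.1, +2.9 and +3.7, and at −3.3, −4.1 and −4.9 ppm relative to water. Parietal samples land on target.

Both ±3.5 ppm values are bracketed by nearby measurements, so I expect little error there. However, −2.7 lies 0.6 ppm into the unsampled gap containing the water dip. The spline misses that steepening fall and probably overestimates the signal. Meanwhile, +4.3 lies 0.6 ppm beyond the last measurement and needs extrapolation. Errors of just 1% of the unsaturated signal rival white matter asymmetry itself, and are plausible at both points. Rescanning and median filtering won't remove this bias.

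So I expect approximate agreement at 3.5 ppm, roughly within a few tenths of a percentage point, but spurious regional differences at the other two offsets. Frontal asymmetry should read high at 2.7 ppm, perhaps by around one point. At 4.3 ppm it could be off by several points or missing, with the sign depending on how your software extrapolates. For reference values at all three, I'd add offsets at about ±1.9 and ±5.1 ppm and exclude voxels whose shift exceeds that coverage.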